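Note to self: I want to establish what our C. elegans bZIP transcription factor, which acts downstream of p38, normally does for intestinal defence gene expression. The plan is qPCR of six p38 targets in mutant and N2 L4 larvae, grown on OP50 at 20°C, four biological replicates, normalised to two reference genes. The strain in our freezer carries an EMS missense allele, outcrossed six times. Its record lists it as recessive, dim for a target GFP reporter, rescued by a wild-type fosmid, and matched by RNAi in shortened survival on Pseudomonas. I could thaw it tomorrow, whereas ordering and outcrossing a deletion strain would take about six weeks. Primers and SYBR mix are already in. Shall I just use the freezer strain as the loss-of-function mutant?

The record is reassuring about which gene is responsible. Six outcrosses remove most unlinked EMS mutations, and fosmid rescue argues against a linked bystander. OP50 is mildly pathogenic and supports some basal p38 signalling, but it is shared by both strains and suits the question. Two reference genes and four replicates are reasonable.

What remains is whether the missense protein is inactive, since it may still dimerise and occupy DNA. That matters particularly here. ATF-7, a bZIP factor downstream of the p38 kinase PMK-1, represses defence genes until phosphorylation converts it into an activator. If this factor is ATF-7 or behaves similarly, a substitution that blocks its response to p38 could leave a permanent repressor. Its targets could then fall much further than they would without the protein, and some might move in the opposite direction.

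The recorded evidence does not exclude this. A dim reporter fits either a missing activator or a locked repressor. Recessiveness makes a strong dominant negative unlikely, but wild-type protein could outcompete a repressing form in a heterozygote, and extra fosmid copies could do the same. The RNAi match looks strongest, yet it concerns survival on Pseudomonas, which could shorten either because defence genes are repressed or because they cannot be induced. It does not show matching expression in uninfected L4 larvae, which is what the qPCR will measure.

The allele may well be a simple loss of function, but there is a specific risk that it is not, and clean qPCR data from this strain alone would not reveal the difference. Because the aim is the normal role of the protein, that ambiguity would affect the central conclusion. The primers and mix will keep for six weeks.

The freezer strain should therefore not stand alone as the loss-of-function mutant, a judgement that can be made with high confidence. Order and outcross the deletion, and base the conclusion on its comparison with N2, running the missense strain alongside as an allele of undetermined type.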